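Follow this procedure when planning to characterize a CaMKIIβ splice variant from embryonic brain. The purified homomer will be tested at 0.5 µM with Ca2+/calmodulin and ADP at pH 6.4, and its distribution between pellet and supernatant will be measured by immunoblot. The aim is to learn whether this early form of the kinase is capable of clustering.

1. Start at 100,000 × g. Adult rodent β responds clearly at that force but scarcely at the 16,000 × g used for α. The same pattern is not established for embryonic variants.
2. Prepare induced and non-induced reactions from pre-cleared stock, because background pelleting must be measured.
3. Spin both for 30 min at 4 °C. Run a second pair at 16,000 × g to check this variant's dependence on force.
4. Compare each induced pellet with its same-force control. Use the high-speed pair to decide any negative call, since the gentler spin can miss a response.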